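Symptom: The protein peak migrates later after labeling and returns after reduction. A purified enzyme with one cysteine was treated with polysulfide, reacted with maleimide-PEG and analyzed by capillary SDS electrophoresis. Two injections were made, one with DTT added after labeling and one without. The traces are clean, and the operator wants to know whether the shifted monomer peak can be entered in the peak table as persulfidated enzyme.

Possible causes: The enzyme has probably taken up sulfur, either as a persulfide or as a bridge between subunits. Labeling can break such bridges, so even a wholly dimeric sample can reach the detector as monomer carrying DTT-removable PEG.

Action: Inject material that has never met the label.

1. Divide freshly treated enzyme into three vials. Leave one unlabeled, add 1–5 mM maleimide-PEG to the others, and follow with excess DTT in the third.
2. Run all three in non-reducing SDS buffer without boiling. Omit any alkylating agent the kit calls for.
3. From the unlabeled trace, calculate crosslinking as dimer area/(dimer area + monomer area), using areas corrected for migration time.

If that trace shows only monomer, the reversible shift supports a persulfide or longer chain. If it shows dimer that disappears on labeling, report a probable labile sulfur bridge. A disulfide standard cannot replace this injection, because disulfide dimers survive labeling.

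The cleavage is inferred from limited gel evidence, so let your own paired traces decide. Until then, name the peak "DTT-reversible adduct."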